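A microscopist naturally assumes that bright GFP staining in neurons proves that the stain works throughout a brain section. Yet astrocytes containing GFP can stay dim, probably because fixation hides the antibody's sites. Heating the section brings them out.

Likewise, routine fixation can leave hippocampal neurons apparently without their nitric oxide synthase, again probably through masking. Brief, weaker fixation reveals more of them. In both, preparation decides how much of a target can be bound.

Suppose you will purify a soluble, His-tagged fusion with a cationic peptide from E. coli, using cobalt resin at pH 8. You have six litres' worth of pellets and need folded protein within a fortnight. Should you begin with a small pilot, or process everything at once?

Capture, like staining, requires an exposed site, and covered molecules are missed. Cobalt stands in for the antibody and the tag for its site, although nothing here is fixed, and heating could ruin the protein. On nickel, these fusions often escape, possibly through tag masking, and sarkosyl helps. On cobalt, both loss and rescue are only suspected, so run the pilot before risking every pellet.

1. Split a small, unclarified lysate, and purify half normally.
2. Bring the remainder to 0.2% sarkosyl, and mix for 15–18 hours at room temperature.
3. Clarify, load, wash and elute with imidazole containing 0.2% sarkosyl.
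4. Compare flow-throughs and washes by Western blot.
5. Scale up with treatment if losses fall and the dialysed protein remains active.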